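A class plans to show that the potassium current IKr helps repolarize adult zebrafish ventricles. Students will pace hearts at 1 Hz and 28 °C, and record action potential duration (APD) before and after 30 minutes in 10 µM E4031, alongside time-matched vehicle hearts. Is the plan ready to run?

Model answer: Drift is the usual objection, but the vehicle hearts cover it.

Borrowing a mammalian blocker can mislead if it changes the readout through something besides its nominal target. Thus 10 µM JNJ303 prolongs zebrafish APD80 by about 16%, probably off-target, as its IC50 on the fish's IKs channel exceeds 100 µM. It also fails to show the two signs needed to credit IKs: longer late repolarization (APD80 − APD25), and a larger effect after IKr block.

For that error to overturn this demonstration, E4031's effect would have to come from another current. But E4031 is an established IKr blocker in adult zebrafish, and under these conditions it lengthens late repolarization by roughly 120 ms, as IKr block should. Run the plan as written, averaging about ten beats per recording, and attribute the prolongation to IKr block.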